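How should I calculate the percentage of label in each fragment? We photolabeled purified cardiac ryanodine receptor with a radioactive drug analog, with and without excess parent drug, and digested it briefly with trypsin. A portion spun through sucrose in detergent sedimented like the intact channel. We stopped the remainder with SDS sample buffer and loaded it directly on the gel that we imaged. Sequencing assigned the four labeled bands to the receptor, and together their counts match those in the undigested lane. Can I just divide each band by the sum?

Subtract each band's signal with competitor from its signal without competitor, using matched loads, and then divide by the sum of those differences. That gives each fragment's share of the specific label, and it is the right calculation for your experiment.

Shares can mislead when the gel contains only a peak collected after digestion and solubilization. A cut complex may leave a labeled piece higher in the tube while sedimenting almost normally, which exaggerates the contribution of whatever remains. Your imaged sample, however, went straight from the digestion tube to the gel. Any piece that came loose was loaded along with the others, and the agreement with the undigested lane supports good recovery. The gradient was a side measurement, so you have no need to search its fractions or apply a correction.

Go ahead and place the bands on the sequence, grouping partial digestion products with the smaller pieces they yield. Present the result as a distribution of covalent label. Because crosslinking efficiency varies, it does not measure affinity or count binding sites.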